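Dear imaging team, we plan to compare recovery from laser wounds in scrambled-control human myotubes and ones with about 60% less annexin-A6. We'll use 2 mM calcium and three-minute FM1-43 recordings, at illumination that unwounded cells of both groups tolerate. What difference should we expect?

Phototoxicity from imaging is the usual concern, but both groups tolerate your illumination. We'd look instead at inferring recovery from its first stage, which misses whatever breaks down afterwards. A mutant cullin, the scaffold of a protein-disposal complex, can assemble with its partners normally and still leave its target undegraded.

Your myotubes might likewise curb the dye and still die, making the difference look too small. About half the depleted cells can give unclassifiable traces, probably owing to uneven knockdown. Other labs report mixed results, so please check this in a trial session.

Bring the cells on gridded glass, transduced about eight hours into differentiation, as earlier depletion may prevent fusion. We'll photograph and number them, then score whether each is still there an hour after wounding. As long as unwounded neighbours stay attached, use missing cells over all wounded cells as your main result, with repaired, unrepaired and undetermined traces reported alongside.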